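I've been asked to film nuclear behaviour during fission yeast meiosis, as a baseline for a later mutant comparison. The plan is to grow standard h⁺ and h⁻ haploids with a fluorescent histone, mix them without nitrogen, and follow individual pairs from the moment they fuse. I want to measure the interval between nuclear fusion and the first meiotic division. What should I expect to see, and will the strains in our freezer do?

My first thought is the trouble with starved diploids. When they have been selected by ade6 complementation and propagated, some cells can fail to express both mating types, and some can mate, probably because mat1 is unstable. A bulk DNA profile might then mislead, which is the reason for building nonswitching, doubly marked diploids.

But I am starting with haploids and watching each zygote form. No diploid is propagated beforehand, and I will know the history of every cell I score. Standard haploids are fine for this.

Here is what I need to do.

1. I'll streak both parents fresh and grow them separately to exponential phase in minimal sporulation liquid with nitrogen.
2. I'll wash each three times in nitrogen-free medium, so that leftover nitrogen doesn't delay mating, and mix equal numbers.
3. I'll mount the mixture on a nitrogen-free agarose pad, hold the temperature steady, and image several fields every five to ten minutes with as little light as practical.
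4. I'll include only pairs whose fusion I actually see, and set each zygote's clock to zero when its nuclei merge.
5. I'll record the first division, follow the cells through to spores, and note any that stall or leave the field.
6. I'll repeat this with independent cultures on other days.

I expect pairs to fuse at different times and some cells never to find a partner. Neither affects an interval timed within each zygote. After the nuclei merge, I should see the elongated nucleus sweep back and forth, then two divisions, and finally four spores, usually in a bent ascus. If filmed cells sporulate worse than those in unlit parts of the pad, I'll reduce the exposure.

I'll use the freezer strains and go ahead with the filming.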